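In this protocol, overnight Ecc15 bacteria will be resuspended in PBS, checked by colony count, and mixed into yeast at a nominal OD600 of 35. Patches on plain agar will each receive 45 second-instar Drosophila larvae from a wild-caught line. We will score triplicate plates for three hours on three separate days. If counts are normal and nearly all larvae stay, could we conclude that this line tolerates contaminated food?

Dead bacteria are the obvious worry, but normal colony counts would dispose of that. What goes unchecked is whether the living cells are adequately supplied. One missing requirement can halt a function while a reassuring measurement hides the fact. Ammonia-oxidising archaea, for example, keep making nitrite after growth stops, probably for lack of pyruvate.

Your colony counts offer similar false comfort, since they show survival and say nothing about aversive cues. Even responsive larvae stay on this mixture over plain agar, so you would credit the line with a tolerance that was never tested.

The agar forms part of the stimulus. Stationary-phase Ecc15 apparently has to resume metabolism, for which yeast paste is not enough. Please revise as follows.

1. Place 100 µL patches on LB agar and leave them for 30 minutes at room temperature.
2. Test your line beside a known responsive line, with clean yeast controls on LB.
3. Interpret staying only if the responsive line leaves the contaminated patches.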